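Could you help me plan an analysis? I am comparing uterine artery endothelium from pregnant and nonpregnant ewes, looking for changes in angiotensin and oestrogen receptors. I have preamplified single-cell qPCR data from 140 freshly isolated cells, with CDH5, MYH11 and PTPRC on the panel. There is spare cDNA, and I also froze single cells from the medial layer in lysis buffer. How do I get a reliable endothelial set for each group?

Your Ct values come from cells released from a muscle-rich wall, with cDNA amplified enough to reveal minute amounts. True endothelial cells may thus all register MYH11, and excluding every positive could leave you none. This has only slim support, from mouse aorta, so test it in your ewes.

Begin by running those medial cells, which supply the essential smooth muscle reference. Plot their MYH11 beside that of your candidates, separately for pregnant and nonpregnant animals.

If weak signal is nearly universal, draw a boundary halfway between the candidate and muscle median Cts, provided the populations separate clearly there. Retain CDH5-positive cells on the weaker side, including nondetects, and flag overlaps. Remove PTPRC-positive cells as usual.

Next, seek independent agreement. Endothelial ADGRF5 and ADGRL4 should generally be present, while muscle LGR6 and MRGPRF should be scarce. Validate these in sheep, and remember that new targets need cDNA saved before targeted preamplification, or fresh cells. Strong expression of both pairs points to a doublet.

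Finally, compare losses between groups, move the boundary one or two cycles each way, and be wary of any receptor that rises with residual MYH11.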